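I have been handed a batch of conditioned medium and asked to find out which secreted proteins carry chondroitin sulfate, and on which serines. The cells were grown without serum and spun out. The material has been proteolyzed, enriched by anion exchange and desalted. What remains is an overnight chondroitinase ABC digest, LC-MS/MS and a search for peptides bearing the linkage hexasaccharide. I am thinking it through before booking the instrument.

Nothing in this preparation removes nucleic acids, which anion exchange concentrates alongside the chains. They can inhibit chondroitinase enough that octasaccharides predominate even overnight, and my search would silently skip those. I will first give the sample two hours with benzonase at 37 °C in magnesium-containing buffer, then heat-inactivate and ultrafilter before adding the lyase. I will also search the hexasaccharide, 993.2809 Da, plus zero to four disaccharides of 379.1115 Da, allowing sulfates. The evidence is narrow, so I will keep an untreated aliquot to see how much this matters here.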